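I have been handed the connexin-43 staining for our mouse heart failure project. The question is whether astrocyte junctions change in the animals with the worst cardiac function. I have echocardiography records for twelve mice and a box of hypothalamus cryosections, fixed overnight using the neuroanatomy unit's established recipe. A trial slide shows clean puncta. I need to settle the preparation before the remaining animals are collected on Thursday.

I see that their recipe is glyoxal with acetic acid. That would worry me in heart muscle, where the acid weakens junction staining and I would begin with plain 3% glyoxal in PBS. But although these mice have heart failure, the tissue I am staining is brain, where acidified glyoxal works well. I have no reason to remove the acid, and switching midway would make the batches harder to compare. I will use the same fixative on Thursday, stain with the usual controls, and count puncta under identical imaging settings.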